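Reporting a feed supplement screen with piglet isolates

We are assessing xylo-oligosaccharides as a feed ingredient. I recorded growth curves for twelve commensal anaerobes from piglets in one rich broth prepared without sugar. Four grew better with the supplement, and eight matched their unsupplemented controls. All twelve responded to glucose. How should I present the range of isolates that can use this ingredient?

List the eight as "undetermined", and retest them in a second basal medium while measuring whether the oligosaccharides disappear. A broth can support glucose growth yet hide use of a larger sugar, which needs extra enzymes or transporters.

Run your broth beside yeast-Casitone medium for 48 hours, each with no-sugar, glucose, uninoculated and known-user controls. Compare growth curve areas and acids with the matching no-sugar cultures. Check all twelve isolates' supernatants by thin-layer chromatography against the starting mixture and xylose. Substrate loss plus extra growth or acid in either medium means use. Intact substrate in both, with a successful known user, means "use not detected" under those conditions.

The precedent is narrow: one clostridial species can look negative on 2′-fucosyllactose in Reinforced Clostridial Medium yet consume it in yeast-Casitone. Your isolates may remain negative.

Consult the genomes before adding more media. For 2′-fucosyllactose, a GH95 fucosidase suggests masking mainly when it is predicted to be secreted or has an accompanying fucosyllactose transporter. Ask the same two questions about your substrate's enzymes and uptake.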